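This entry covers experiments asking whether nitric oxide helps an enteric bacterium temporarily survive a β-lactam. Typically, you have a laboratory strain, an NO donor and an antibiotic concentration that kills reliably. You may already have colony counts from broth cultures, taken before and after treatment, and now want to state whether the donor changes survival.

Run the same doses in minimal glucose medium as well as rich broth before accepting a negative or adding more donor. Broth can conceal strong protection, apparently because cells there retain the proton motive force (PMF) needed for killing. Reduced oxygen uptake does not prove that PMF has fallen.

1. Grow and treat exponential cultures in broth and in minimal salts with 0.4% glucose, at matched density and aeration. Stationary cells may hardly die.
2. Set up untreated, donor, antibiotic and donor-plus-antibiotic tubes in each medium. The antibiotic must kill well in both, or protection cannot be judged.
3. Add tubes with about 50 µM CCCP, with and without antibiotic. This uncoupler shows whether losing PMF can protect your strain. Adjust it and the donor so neither kills alone. Bactericidal NO can synergize with the drug and invalidates this test.
4. Calculate survival, S, as final CFU divided by initial CFU. Protection is log10(S with both / S with antibiotic alone), which gives each medium its own baseline.
5. After about 15 minutes of NO, read membrane potential with 1 µM DiSC3(5), in buffer containing amino acids or glucose to match the culture. Fluorescence rises with depolarization. Size each shift against untreated and depolarized references from that medium, because a partial shift may protect little.
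6. Read both assays together. More depolarization and protection in glucose indicates medium-dependent tolerance. If only CCCP protects, examine dose, donor decay and detoxification. Killing despite strong, lasting depolarization argues against this mechanism.
7. Record growth and report the medium, since growth arrest and unequal NO exposure remain possible explanations.

The evidence is thin, covering imipenem in E. coli and Salmonella, with potential compared only in the latter. The dye reports just the electrical component of PMF. Species that rely heavily on respiration may be protected even in broth.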